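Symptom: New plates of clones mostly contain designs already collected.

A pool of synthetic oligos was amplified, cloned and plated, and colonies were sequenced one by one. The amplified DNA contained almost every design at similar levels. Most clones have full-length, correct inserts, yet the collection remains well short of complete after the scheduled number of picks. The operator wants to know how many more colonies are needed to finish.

The usual response is to extend a simulation based on the amplicon counts, but this assumes that cloning preserved the proportions. Cloning can deplete many designs, even at identical insert length, and leave you with about half the collection however generous the picking budget seemed. Severity varies and is poorly documented, so test your own transformation.

Check: Harvest representative plates with many more colonies than you intend to pick, sparing some plates for later. Sequence the plasmids with minimal amplification and compare them with the amplicon at matched read counts. Lost designs, poor correlation and an increased Gini coefficient point to skew.

Recalculate: Take each design's frequency p from the harvest. From your existing clones, estimate the pure, readable fraction u and the perfect fraction q. Average 1 − (1 − u·p·q)^N over every ordered design, with zeros for those undetected, to predict recovery at N total picks.

Remedy: Continue in batches only while finding a design is cheaper than remaking it. If the curve plateaus below your goal, reclone independently or resynthesize the missing designs as a smaller pool.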